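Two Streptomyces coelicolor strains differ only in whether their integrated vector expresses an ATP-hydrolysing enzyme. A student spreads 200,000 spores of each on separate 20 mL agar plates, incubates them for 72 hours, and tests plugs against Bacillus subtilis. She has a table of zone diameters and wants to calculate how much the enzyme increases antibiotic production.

With N spores on volume V, nutrients per spore scale as V/N. Raising N probably brings starvation forward, inducing the control and shrinking the concentration ratio R between strains.

Diameter follows roughly d = a + b·log₁₀(C) for concentration C, so Δd ≈ b·log₁₀(R). The logarithm compresses whatever difference remains, and by 10⁵ spores, zones may match although LC-MS still separates the strains.

She should therefore replate at about 10³ spores, estimate b from extract dilutions, and calculate R ≈ 10^(Δd/b). Since laboratories' findings conflict, she should verify the premise with controls at 10³, 10⁴ and 10⁵.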